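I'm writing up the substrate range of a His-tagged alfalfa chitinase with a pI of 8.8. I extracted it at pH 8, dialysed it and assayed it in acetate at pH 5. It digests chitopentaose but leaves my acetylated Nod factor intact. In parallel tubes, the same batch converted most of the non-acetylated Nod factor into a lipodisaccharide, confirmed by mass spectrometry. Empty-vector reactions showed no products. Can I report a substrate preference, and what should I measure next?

Yes, you can. A negative result deserves suspicion when a chitinase prepared at pH 8 and tested at pH 5 cuts chitin oligomers but no Nod factor at all. That calls for extraction at pH 7.5, immediate glycerol addition and neutralisation, and a fresh assay at pH 7. Your batch, however, cleaved the non-acetylated Nod factor in the same buffer. Its Nod factor activity has evidently survived purification and works at pH 5, so keep your present procedure.

Run both substrates side by side at equal concentrations, using three independent purifications. For the cleaved substrate, vary its concentration and shorten the reactions until less than 25% is consumed. Fit v = Vmax[S]/(Km + [S]) and divide Vmax by the molar enzyme concentration to obtain kcat.

For the acetylated substrate, include a longer incubation with more enzyme, and use your detection limit to put an upper bound on the rate if it remains intact. Some Nod factors do resist particular hydrolases. Report the preference together with your assay conditions.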